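An ultraviolet reading of boiled spore extract is meant to measure one compound, dipicolinic acid. Other, unidentified substances can absorb there too, so mutants almost devoid of it may read high, however well replicates agree. Repetition reduces noise, but cannot establish what produced a signal.

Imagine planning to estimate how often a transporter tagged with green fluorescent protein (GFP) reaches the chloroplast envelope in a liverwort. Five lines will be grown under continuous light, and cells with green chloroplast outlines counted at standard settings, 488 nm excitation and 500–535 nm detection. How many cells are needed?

That calculation presumes that a reading from pigmented material belongs to the label. Any native signal in the same band enters every replicate. The chloroplast could be this experiment's interfering substance: in leaf protoplasts it can draw its own green rim. If liverwort chloroplasts do so, more cells will just give a more precise overestimate.

A crisp ring is no proof of GFP, and chlorophyll's red emission is no protection. Before fixing numbers, examine untagged plants at identical settings. Compare the rims' fluorescence lifetime, or decay time, with definite GFP, typically 2–3 nanoseconds, and with chloroplast interiors. Alternatively, separate them by spectrum. Base the sample size, and any envelope claim, on rings that pass.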